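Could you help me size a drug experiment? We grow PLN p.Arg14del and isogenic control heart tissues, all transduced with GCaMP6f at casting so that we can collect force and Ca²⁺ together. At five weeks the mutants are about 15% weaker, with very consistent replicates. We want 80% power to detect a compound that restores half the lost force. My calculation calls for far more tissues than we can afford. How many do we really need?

Your calculation rests on a gap that may already have been narrowed by treatment. Five weeks of Ca²⁺ binding by GCaMP6f can strengthen phospholamban-mutant tissue and slightly weaken controls. Consistent replicates cannot expose that bias. Describe the 15% as conditional on the sensor and possibly a large underestimate, and measure the sensor-free gap before budgeting.

1. Cast 24 tissues per line, with eight untransduced, eight given empty vector and eight given sensor at the same viral dose. Repeat over independent batches.
2. Measure post deflection at matched age, pacing and bath Ca²⁺. Within each arm, divide mean mutant force by mean control force to get R. The untransduced 1 − R is your disease deficit.
3. Check empty vector against untransduced for delivery effects. Then compute I = R(sensor) / R(empty vector), with an interval from the genotype-by-vector term in a log-force model that includes batch. I above one means masking. Keep arms separate unless the interval rules out distortion that matters.
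4. Look at raw forces to see whether mutants rose, controls fell or both.
5. Treat sensor transients as potentially rescued. Compare sensor-free cells briefly loaded with Fura-2, which buffers only around the recording, and include time to 80% decay.
6. If mutants rose, try parvalbumin, confirm where it localizes, and assay phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.
7. Set Δ to half the untransduced force gap and σ to the standard deviation among untransduced mutants. For 80% power at two-sided 5% significance, start with n ≈ 16σ²/Δ² per group, then allow for batch structure. Run the drug's force comparison without sensor too.

If the gap doubles at the same variance, you need about a quarter as many tissues. Do not simply assume that it will. Evidence for this masking comes from one patient background, and your own pilot must supply the number.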